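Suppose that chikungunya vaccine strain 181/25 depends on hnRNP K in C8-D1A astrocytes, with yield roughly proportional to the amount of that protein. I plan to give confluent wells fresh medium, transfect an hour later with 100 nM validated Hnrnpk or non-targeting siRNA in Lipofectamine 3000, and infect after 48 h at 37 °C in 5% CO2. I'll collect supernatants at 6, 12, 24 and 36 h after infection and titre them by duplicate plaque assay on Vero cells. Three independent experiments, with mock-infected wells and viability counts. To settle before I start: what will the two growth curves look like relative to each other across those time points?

The Hnrnpk siRNA curve should run below the non-targeting curve once new virus is being released. At 6 h the titres will probably be close, because residual inoculum makes up much of the count. A gap should open by 12 h and persist at 24 and 36 h, although it may narrow if the control plateaus first.

With yield proportional to hnRNP K, the size of the gap follows the depth of knockdown. As a rough guide, 70–90% depletion would give three- to tenfold less virus, or 0.5–1 log. Both curves will still rise, since the remaining protein supports some replication.

Could the knockdown wear off before the last harvest? Infection spans 48–84 h after transfection, and silencing typically lasts roughly four to seven days. It fades mainly as cell division dilutes the siRNA, and these confluent cells will divide little. The protein would also have to build up again before yield could recover. One transfection therefore covers the time course, and the knockdown wells should still be lower at 36 h.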